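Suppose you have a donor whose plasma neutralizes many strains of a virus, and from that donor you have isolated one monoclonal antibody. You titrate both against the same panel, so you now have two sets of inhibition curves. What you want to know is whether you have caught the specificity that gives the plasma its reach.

Look first at where the curves flatten. An antibody can hit the right site yet stall below half inhibition, and IC50 will call all those viruses resistant. When several curves do that, score the entire panel at absolute IC20, the concentration where inhibition crosses twenty percent. That cutoff is only lightly tested, so verify that an irrelevant antibody never reaches it and weak antibodies stay narrow. Then compare with plasma ID50. Matching sensitive strains and a strong negative rank correlation support a shared specificity, although this antibody alone cannot explain the plasma's potency.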